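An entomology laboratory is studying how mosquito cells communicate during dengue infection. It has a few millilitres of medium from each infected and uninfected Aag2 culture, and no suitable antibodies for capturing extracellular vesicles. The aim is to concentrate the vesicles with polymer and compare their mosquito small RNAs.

RNA in this medium sits in vesicles, in virions, or outside both. Polymer gathers both kinds of particle, and filtering reads afterwards cannot reveal which one carried a mosquito sequence.

RNase reaches only exposed RNA. Heat disrupts flavivirus particles more readily than vesicles, but some released RNA still reaches the pellet. It follows that heating with RNase already present should destroy virion RNA while surviving vesicles protect theirs.

For infected and control medium alike, begin with an hour at 5,000 × g and 4°C. Bring the supernatant to 1 U/mL RNase A, using no detergent, and then keep it at 56°C for an hour. Clear denatured protein for 15 minutes at 3,000 × g and 4°C. Precipitate the liquid with ExoQuick-TC, drain well, and lyse in strong denaturant to stop the enzyme.

Support comes only from West Nile virus in human cells, so try untreated, heat-only and fully treated portions first, under normal containment. Full treatment should turn both plaque assay and viral RT-PCR negative. Assess mosquito vesicle survival by electron microscopy and host RT-qPCR.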